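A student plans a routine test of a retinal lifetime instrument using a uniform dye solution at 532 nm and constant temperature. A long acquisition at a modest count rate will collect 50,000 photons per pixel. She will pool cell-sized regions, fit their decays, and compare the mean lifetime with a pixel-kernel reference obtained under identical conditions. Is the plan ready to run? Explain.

Model answer: The comparison crosses two analyses, and consistency within either would not expose an error peculiar to it. Repeated peptide simulations can likewise agree on a wrong shape because they share a barrier. In dim retinal recordings, pooling can give longer lifetimes than kernels, possibly because sparse histograms underrepresent the slow tail. Results are mixed across labs, so users should check this in such recordings. Here, an offset would masquerade as instrument drift.

In solutions, however, the kernel bias arises at low counts, and the methods converge when photons are ample. With 50,000 in every pixel, both analyses have well-filled histograms.

The plan is ready. She should fit the pooled regions, compare their mean directly with the reference, and apply the usual acceptance tolerance.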